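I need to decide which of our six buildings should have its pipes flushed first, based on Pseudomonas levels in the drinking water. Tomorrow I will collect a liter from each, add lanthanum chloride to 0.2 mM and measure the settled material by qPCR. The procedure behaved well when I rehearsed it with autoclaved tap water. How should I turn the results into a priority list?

Secure capture before ranking anything. Lanthanum can work in autoclaved tap water yet give no enrichment in fresh samples, so a contaminated building could look clean. Dissolve sodium bicarbonate to 20 mM (1.68 g/L) before adding the lanthanum. Adjusting pH between 7 and 9 is no substitute. The benefit varies by species, so spike your Pseudomonas into each building's non-autoclaved water and assay both floc and supernatant. If the bottom tenth holds only a tenth of the target, concentration failed. Once capture is confirmed, rank by concentrations corrected for recovery against a directly extracted spike.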